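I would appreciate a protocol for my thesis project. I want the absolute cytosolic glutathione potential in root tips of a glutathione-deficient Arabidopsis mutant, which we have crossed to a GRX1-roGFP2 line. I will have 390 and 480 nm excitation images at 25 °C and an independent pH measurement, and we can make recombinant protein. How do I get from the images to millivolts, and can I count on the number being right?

Your main decision is which midpoint to use. Purified GRX1-roGFP2 titrates around 10 mV below free roGFP2, so the standard −280 mV may leave your mutant looking about 10 mV too oxidized. Measure the value for your own fusion.

Prepare degassed pH 7.0 buffers with graded ratios of oxidized to reduced DTT. Their potentials at 25 °C are −323 + 12.85 ln(oxidized/reduced) mV. Incubate the fusion and free roGFP2 side by side in them for 2–3 hours.

From each 390/480 ratio R, calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], using each protein's own reduced and oxidized ratios. Here k is the oxidized-to-reduced intensity ratio at 480 nm. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to obtain the midpoint E°′.

Next, run both proteins in triplicate under strict oxygen exclusion, from reduced and from oxidized starting material. Read at 3 hours and again later, then repeat with four times the DTT at the same ratios. Any dependence on starting state, time or concentration means the titration needs fixing. Stable, matching midpoints call for the shared value, while a stable gap larger than the scatter calls for the fusion's value.

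In roots, measure the endpoints separately with 10 mM DTT and 25 mM H₂O₂. Apply both equations and subtract 59.16 × (pH − 7) mV. If OxD approaches 10% or 90%, add a sensor with an overlapping range.

Is this sure to give the right number? No, it has not been shown to be more accurate in cells. The shift could be real, or it could reflect incomplete equilibration or residual oxygen, in which case adopting it could add error. Passing the checks argues against such bias but does not establish what happens in a root.

Use the checked midpoint and state it with the pH in your thesis. Should purification fail, use −290 mV with about 10 mV of added uncertainty.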